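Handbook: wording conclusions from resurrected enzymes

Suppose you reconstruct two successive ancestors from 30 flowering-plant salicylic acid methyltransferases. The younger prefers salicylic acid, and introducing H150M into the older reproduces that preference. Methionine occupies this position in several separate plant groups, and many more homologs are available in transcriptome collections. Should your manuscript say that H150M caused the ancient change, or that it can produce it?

1. Write "sufficient" for now, because mutagenesis cannot date a substitution. H150M can reproduce the shift yet leave its branch under denser sampling, even while the shift remains. Sparse sampling probably merges later, independent gains, though alignment, tree or model differences could be responsible.
2. Rerun your pipeline unchanged with all available homologs, because the claim depends on timing. Read the site's posterior probabilities at both ancestors and count its origins.
3. Write "likely historical cause" only if H150M stays on that branch, with one origin, across plausible trees and models. Otherwise, keep "sufficient."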